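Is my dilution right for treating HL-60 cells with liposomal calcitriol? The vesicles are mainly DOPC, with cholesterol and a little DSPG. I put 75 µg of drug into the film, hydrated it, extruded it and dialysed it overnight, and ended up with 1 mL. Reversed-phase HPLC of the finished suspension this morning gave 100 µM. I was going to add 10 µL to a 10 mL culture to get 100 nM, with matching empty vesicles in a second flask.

Your main phospholipid is DOPC, and that makes your reading entirely plausible. It amounts to about 55% of the input, close to the roughly 60% expected with this unsaturated lipid. The formulations to worry about combine cholesterol with saturated DSPC. Whether positively or negatively charged, they hold just 2% or so of the calcitriol after extrusion and dialysis, despite ordinary sizes and zeta potentials. A little DSPG does not put yours in that group. Your thousandfold dilution is correct, so go ahead and add the 10 µL.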